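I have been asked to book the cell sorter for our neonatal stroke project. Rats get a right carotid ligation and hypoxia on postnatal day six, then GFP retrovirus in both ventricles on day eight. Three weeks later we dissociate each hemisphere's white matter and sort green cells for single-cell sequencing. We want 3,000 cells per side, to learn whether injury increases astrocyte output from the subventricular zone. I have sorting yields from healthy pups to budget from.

Those healthy yields will probably overpromise. The vector marks only accessible cells dividing around day eight. Most are progenitors, which the insult will just have depleted. Stem cells resist it and expand, but are too rare to fill the gap. Sorting cannot recover cells that were never labeled, so I expect fewer green events from the right.

I will first measure R, injured labeled cells divided by contralateral labeled cells, in pilots at 48 hours and three weeks after injection. I need roughly 1/R times as much injured tissue, so an endpoint R of one third would mean pooling three times as many right hemispheres.

Stopping both sorts at 3,000 would hide the difference in totals. I will record totals with counting beads and check them in sections, since injured tissue may dissociate differently. Then the ratio of astrocyte numbers is endpoint white matter R × (injured astrocyte fraction / contralateral fraction). At one third, a doubled astrocyte cluster means fewer labeled astrocytes.

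Evidence for this deficit is narrow, so the booking waits for my pilot.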